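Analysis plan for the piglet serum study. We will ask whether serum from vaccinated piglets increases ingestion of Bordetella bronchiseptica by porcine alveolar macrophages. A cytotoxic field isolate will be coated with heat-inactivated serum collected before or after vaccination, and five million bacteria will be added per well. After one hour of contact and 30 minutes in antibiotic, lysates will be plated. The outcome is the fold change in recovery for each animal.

Counts will be analyzed only once extracellular killing has been validated. Baseline recovery may be only 500 bacteria per well, so one outside survivor per thousand added could swamp it and pull fold changes toward one. The conventional 100 µg/mL of gentamicin cannot be assumed sufficient.

Our provisional dose is 1 mg/mL. Because support for it is narrow, we will treat complete serum-coated inocula in macrophage-free medium with 0.25, 0.5, 1 and 2 mg/mL for 30 minutes at 37 °C, remove the drug, and plate each sample whole. The lowest consistently colony-free dose will be used. Background, defined as input × surviving fraction, must lie well beneath every experimental count.

Plates will not be centrifuged, since this speeds membrane injury and exposes ingested bacteria to the drug. Runs with pre-lysis lactate dehydrogenase release above uninfected controls will be repeated with a lighter or shorter infection.

For accepted runs, we will calculate 100 × recovered bacteria / input and divide each animal's postvaccination value by its prevaccination value. Microscopy distinguishing bound from ingested bacteria must corroborate any effect.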